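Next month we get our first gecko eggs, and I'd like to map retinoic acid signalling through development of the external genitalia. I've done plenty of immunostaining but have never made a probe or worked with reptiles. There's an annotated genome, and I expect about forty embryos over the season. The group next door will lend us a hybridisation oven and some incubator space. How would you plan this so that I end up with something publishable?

I'd map where retinoic acid (RA) is made, degraded and received using HCR fluorescent in situ hybridisation, then validate the map with one perturbation. You can't reliably immunostain RA itself, but HCR handles much like immunostaining, and the supplier designs probes from your annotated transcripts.

1. Order probes now. Start with Aldh1a2 and Aldh1a3 for synthesis, Cyp26a1 and Cyp26b1 for breakdown, Rarb and Crabp2 for response, and Shh as a cloacal landmark. In the late chick tailbud, Crabp2 reveals RA activity that Rarb largely misses, possibly because their response elements differ. That may not hold in gecko, so test both in step 5. Confirm ethical approval, and practise on chick embryos with a chick probe if available.
2. Set up incubation for your species, typically around 28°C, with damp vermiculite for soft-shelled eggs. Mark the tops and never turn them. Temperature determines sex in some geckos, including leopard geckos, so log it and hold it steady.
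3. Spend about six embryos on staging and optimisation. Development is already under way at laying, so begin in the first few days and stage by morphology. Fix overnight in 4% paraformaldehyde at 4°C and store in methanol at −20°C.
4. Use sixteen for the map, four each at initial swelling, bud, outgrowth and early sexual differentiation. Alternate cryosections let each embryo cover two panels of three or four genes. Include trunk and limb as positive tissues, and a no-probe control for autofluorescence. Good trunk staining shows that a probe works, but a blank bud could still be responding to RA.
5. Use twelve for explants at one early stage. The buds are paired, so give one vehicle and the other either 100 nM to 1 µM RA or about 1 to 5 µM of the inhibitor BMS493 for 12 to 24 hours, protected from light. Trust Rarb, Crabp2 or Cyp26a1 as a readout only if it rises with RA and falls with inhibition. The fall matters most, because it shows that normal expression in the bud depends on RA signalling.
6. Keep six for losses.

Conventional digoxigenin probes are cheaper if your neighbours already make them, but usually give one gene per section. If explants fail, try inhibitor dosing in the egg. A replicated, staged map with a validated readout should make a solid descriptive paper, while showing that RA shapes the genitalia will probably take a second season.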